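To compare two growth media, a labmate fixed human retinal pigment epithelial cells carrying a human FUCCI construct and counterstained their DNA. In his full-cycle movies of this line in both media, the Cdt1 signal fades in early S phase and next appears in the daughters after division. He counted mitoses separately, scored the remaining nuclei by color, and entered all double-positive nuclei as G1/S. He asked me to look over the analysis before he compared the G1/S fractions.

His scoring is sound. Double-positive nuclei become ambiguous when the Cdt1 probe returns while the Geminin probe is still present. That happens with axolotl FUCCI, which shows both colors at G1/S and again at G2/M through mitosis. There, one needs an EdU pulse that spans G2 plus M and ends at fixation, so that unlabeled double-positives can be assigned to G1/S and labeled ones to G2/M.

In this line, however, Cdt1 stays off until division is over, and the movies cover both media. There is only one overlap per cycle, so a long EdU pulse would have no second population to separate. He can finish in the ordinary way.

1. He should set each channel's threshold against cells without the reporter and use the same imaging settings for both media.
2. He should keep identifying mitoses first, by their condensed chromatin.
3. He should score the remaining nuclei as G0/G1 if they show only the Cdt1 probe, S/G2 if they show only the Geminin probe, and G1/S if they show both.
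4. He should leave colorless nuclei unassigned. Newborn daughters can be briefly dark, but a large dark population calls for a look at silencing or signal loss.
5. He should divide the double-positive count by the total nuclear count in each culture, then compare the media across independent cultures.

The result describes the share of cells at G1/S when they were fixed. It does not by itself establish how fast they multiply or whether they are synchronized, and those questions would need a time course.

Results on the second overlap are not uniform across labs, so anyone adopting a new construct or species should watch live cells through a complete cycle. His movies already provide that check, and the comparison can go ahead.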